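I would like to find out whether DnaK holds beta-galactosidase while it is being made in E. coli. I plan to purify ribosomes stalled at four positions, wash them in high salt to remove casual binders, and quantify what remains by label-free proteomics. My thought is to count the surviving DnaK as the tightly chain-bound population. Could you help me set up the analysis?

Add chain-free ribosomes, washed exactly like the rest, because surviving salt does not tell you what a chaperone is attached to. On human luciferase complexes, Hsp70 survives at a level independent of chain length and crosslinks to the ribosomal protein eL24. Loss of the small subunit during that wash may uncover the site, or Hsp70 may occupy it beforehand. Your system need not behave alike, and stalled E. coli ribosomes can stay whole in high salt.

Begin by blotting your shortest and longest complexes, the chain-free control and an intact 70S reference for DnaK and one protein from each subunit. Use empty 70S or 50S as the control, according to which particle you recover. Equal DnaK per large subunit with and without a chain points to background.

For the proteomics, divide every iBAQ value by the mean of the 50S proteins. Look for a chain value near one, inspect the 30S proteins separately, and plot DnaK across the four stalls. Then locate it by crosslinking mass spectrometry, including all ribosomal proteins in the search.

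Count DnaK as chain-bound if it varies with length and links directly to beta-galactosidase.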